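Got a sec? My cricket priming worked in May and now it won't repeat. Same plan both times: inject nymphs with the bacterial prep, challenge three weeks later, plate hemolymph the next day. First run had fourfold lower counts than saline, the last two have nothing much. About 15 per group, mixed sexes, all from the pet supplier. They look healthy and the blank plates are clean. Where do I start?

Start by plotting individual log counts by run and sex. My bet is noise: with 15 mixed-sex crickets, May could easily have overestimated the effect.

- If the runs' effect estimates have broadly overlapping confidence intervals, repeat with 30 to 40 per group, using one sex and matched ages.
- If saline counts shifted, suspect the crickets or challenge dose. Shipments vary in age and infection history, so acclimate them for a week, and plate every inoculum.
- If only primed counts changed, remake the prep, matching May's density and killing method, and freeze single-use aliquots.

Next run, add a group challenged at one week, with its own saline controls. Protection only then suggests fading. If neither interval works, try crickets reared from eggs before writing May off.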